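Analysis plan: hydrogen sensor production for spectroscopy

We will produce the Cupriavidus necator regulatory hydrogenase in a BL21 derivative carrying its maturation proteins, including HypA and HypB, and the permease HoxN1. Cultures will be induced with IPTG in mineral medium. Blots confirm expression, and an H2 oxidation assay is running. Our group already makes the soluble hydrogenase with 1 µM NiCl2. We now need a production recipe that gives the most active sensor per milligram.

Most people would first reuse the 1 µM recipe, but this could leave the sensor underactive. That amount satisfies the soluble enzyme in M9 autoinduction, where 25–100 µM is useless or detrimental. The IPTG-induced regulatory enzyme can keep gaining activity up to 100 µM, even with a permease. Enzyme, medium and induction all differ, so the cause is unknown.

Our primary analysis will therefore be a dose response. Three independent cultures will receive each of 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, with induction, harvest and purification held constant. We will plot specific activity and final cell density against dose, showing every replicate. Poorer growth is expected at 500 µM.

We will adopt the smallest dose whose activity matches the maximum within replicate scatter. Band intensity will not decide the choice, because it does not show nickel insertion.

Support for 100 µM is thin, and findings vary between laboratories. We will confirm our selection in a fresh batch before committing material to spectroscopy.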